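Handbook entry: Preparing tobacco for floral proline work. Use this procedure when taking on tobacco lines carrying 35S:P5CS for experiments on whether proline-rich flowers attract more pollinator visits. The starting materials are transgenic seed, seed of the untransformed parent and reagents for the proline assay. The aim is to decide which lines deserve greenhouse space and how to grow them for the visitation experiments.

1. Grow each line beside its parent with normal watering, and assay inflorescences. Screening young leaves falls short because a constitutive promoter does not guarantee proline in flowers.
2. If floral proline is clearly above the parent's, stay with plain water. The line already does its job.
3. Otherwise, hold on to the line. In Col-0 Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, 35S:P5CS2 leaves floral proline low, and mild salt restores it to about the unstressed wild-type level without rescuing pollen. That benefit is not established for tobacco, so begin with a few plants.
4. Try the Arabidopsis regime of 100 mM NaCl twice weekly, from the onset of flowering until the test ends. Watch the plants' condition, since the cost to growth is uncertain.
5. Treat the untransformed parent identically, along with wild type if the parent is a mutant. Salt itself can raise proline, and that rise must not be assigned to the construct.
6. Assay the inflorescences again. Give space to lines that now clearly exceed the treated parent, and carry the same watering and controls into the pollinator work.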